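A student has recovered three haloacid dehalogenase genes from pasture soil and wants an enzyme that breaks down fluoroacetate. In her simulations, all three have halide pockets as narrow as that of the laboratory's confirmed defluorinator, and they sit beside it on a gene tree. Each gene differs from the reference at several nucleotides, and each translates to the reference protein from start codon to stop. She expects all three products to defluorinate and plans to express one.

**1. What should she check first?**

She should compare the entire proteins, including their C-termini. Here every residue matches the confirmed enzyme.

**2. When would her reasoning mislead her?**

It would mislead her among homologs with different protein sequences. Residues outside the active site help determine defluorination, so neither pocket width nor ancestry sorts them reliably. A classifier trained on complete sequences of assayed enzymes is then better supported, though lightly validated.

**3. Does she need one?**

No. These genes encode the known defluorinator, so she can express one as planned.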